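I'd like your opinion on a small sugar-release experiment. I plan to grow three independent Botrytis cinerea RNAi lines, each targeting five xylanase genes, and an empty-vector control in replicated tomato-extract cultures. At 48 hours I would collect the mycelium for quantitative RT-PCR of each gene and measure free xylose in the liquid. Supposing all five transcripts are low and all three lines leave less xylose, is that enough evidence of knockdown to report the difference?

Yes. Extra testing is needed when knockdown is verified in one setting and the trait is scored in another. In B. cinerea, a construct that silences five xylanase genes in tomato extract leaves two above wild-type expression in tomato leaves. Your RNA and xylose, however, come from the same cultures at 48 hours, so whatever makes silencing vary, you will have measured it where it counts. Compare each transcript with the control as planned. If all five are down and the lines agree, report lower free xylose in the knockdown lines in this medium at 48 hours.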